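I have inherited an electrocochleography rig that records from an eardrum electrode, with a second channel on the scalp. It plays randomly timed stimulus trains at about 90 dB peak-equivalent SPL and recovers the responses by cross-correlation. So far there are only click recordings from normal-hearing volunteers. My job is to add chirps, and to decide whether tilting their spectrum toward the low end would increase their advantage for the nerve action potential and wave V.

Each trace I recover is a sum of activity along the cochlea. At this intensity, the basal part responds both to its preferred high frequencies and to low frequencies passing through. A click makes those drives coincide. A chirp sends the lows ahead, so while it brings different places together, it probably pulls apart the inputs to a single place. Neither my electrode nor my cross-correlation changes that.

So I cannot simulate chirps by shifting the old click data, which would keep basal amplitude intact. I should also distrust the tilt. It would feed the off-frequency drive and cost more at the base, with no greater percentage return at the apex. I expect a smaller advantage even for wave V, and perhaps none for the action potential, which is wave I.

I will build white and pink pairs, equating energy and magnitude spectrum within each, with chirps that offset 4.54 × f^(−0.436) ms for f in kHz. Every train gets played alone and in noise of matching spectrum, highpassed at 0.5, 1, 2, 4 and 8 kHz. Differences between consecutive conditions will give me bands for both stimulus types.

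After aligning the two waveforms in a band, I will take the rectified area near 2–5 ms at the eardrum and 5–9 ms at the scalp, moving the windows to fit my peaks. Then I will compute 100 × (chirp − click)/click and resample volunteers for uncertainty. Values below zero cannot come from synchronization alone, and the whole profile should explain the broadband change.

Before redesigning the sweep for the nerve, I will ask whether the I–V interval shortens steadily toward higher bands, and whether group wave-I alignment gives a larger summed action potential than wave-V alignment. I doubt either will hold. Any gain from personal latencies must survive on trials I set aside, since I could be aligning noise.

Support for all this is slim and confined to one level in normal ears, so my own band profile will decide.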